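Why would a fly with a perfectly ordinary lifespan look long-lived? Its control stock may be dying early, probably from a virus passed along in feces. Repeating the experiment with those stocks simply repeats the mistake.

And why would a fungus seem to defeat a canola resistance gene that still recognises it? Some plant lines express that resistance poorly, by an unknown mechanism. In each case, an unexamined property of a trusted stock is credited to the thing being tested.

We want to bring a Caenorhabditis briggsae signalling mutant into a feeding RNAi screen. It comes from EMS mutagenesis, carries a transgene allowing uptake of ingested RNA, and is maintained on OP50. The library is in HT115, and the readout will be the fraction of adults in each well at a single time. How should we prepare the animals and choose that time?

Our trusted stock is the worm, whose performance on the library's bacteria is unexamined. If it is sickly for an unrelated reason, as the control flies are, we will overstate what the signalling gene does. Bleaching eggs can clean a fly stock, but cannot remove a mutation. We need the canola remedy, which is to test the same gene in another background.

In C. briggsae this is a suspicion. In C. elegans, a background chca-1 mutation is known to leave growth nearly normal on OP50 and halve its pace on HT115, with no knockdown involved.

Make an independent allele in the unmutagenized uptake strain. Time it, that parent and several outcrossed mutant lines to mid-L4 on OP50 and empty-vector HT115. Do bleach, but to exclude the old food, since 1% OP50 can mask the C. elegans defect. A sound line should match the independent allele on pure HT115, and its growth there should set your scoring time.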